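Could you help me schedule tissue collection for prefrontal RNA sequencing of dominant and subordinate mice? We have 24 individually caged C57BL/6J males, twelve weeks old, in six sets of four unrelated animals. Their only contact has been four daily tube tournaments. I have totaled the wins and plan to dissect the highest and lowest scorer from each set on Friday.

Postpone Friday, because tube-only strangers usually keep changing rank, and you could be sequencing arbitrary groups. First let every pair meet in both home cages, for 30 to 60 minutes each time. The male contributing more of the pair's defensive time should rank lower, while attacks and weight are poor predictors. Follow with at least seven days of tube tournaments. Collect tissue once stability exceeds coin-flip simulations and ranks hold for four round robins. Findings differ between laboratories, so verify this in each set.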